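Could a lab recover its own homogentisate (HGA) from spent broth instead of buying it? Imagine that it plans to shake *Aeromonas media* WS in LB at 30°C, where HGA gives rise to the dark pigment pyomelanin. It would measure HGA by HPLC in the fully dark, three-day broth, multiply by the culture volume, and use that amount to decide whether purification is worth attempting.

The HGA available at any time equals the amount released so far minus the amount lost so far. A blank reading therefore shows only that losses have caught up with release.

For WS under these conditions, that balance is greatest near 24 hours and undetectable by 48, although darkening lasts until 72. Oxidation followed by continued polymerization is the probable explanation, but the arithmetic holds whatever the cause.

It follows that the best harvest contains about (concentration at 24 hours) × (volume), before purification losses. Sample at 24 hours, acidify and freeze the supernatant immediately, and base the purchasing decision on that figure.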